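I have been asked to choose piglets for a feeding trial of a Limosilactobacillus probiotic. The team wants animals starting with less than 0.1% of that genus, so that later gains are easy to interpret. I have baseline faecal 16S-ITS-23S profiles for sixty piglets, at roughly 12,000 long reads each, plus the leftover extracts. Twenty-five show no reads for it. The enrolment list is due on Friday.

A quick list of those twenty-five could enrol piglets already carrying 10% or more. My ceiling is really 3/(reads × relative recovery), and recovery might be near zero for their strains, however well the genus shows up in penmates.

Not every lab sees such losses, so I need to check ours. I will run genus-specific and total bacterial qPCR on the extracts, with different primers, known positives and blanks. An animal qualifies only if that assay, validated below 0.1% of 16S copies, puts it under the cutoff. Untested animals remain "baseline unknown".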